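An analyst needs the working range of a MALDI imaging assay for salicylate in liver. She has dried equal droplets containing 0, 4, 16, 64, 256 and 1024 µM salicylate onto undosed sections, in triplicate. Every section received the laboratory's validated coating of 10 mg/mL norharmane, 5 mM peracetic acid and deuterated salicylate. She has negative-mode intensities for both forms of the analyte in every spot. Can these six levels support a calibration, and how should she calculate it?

The peracetic acid concentration is identical on every section, so the fourfold steps vary only the analyte. To see why that matters, write the salicylate intensity as I = k × g(a) × c, where c is the amount deposited per area, k is local sensitivity and g(a) is the gain at additive concentration a.

When a is being chosen, wide steps are risky. The gain peaks narrowly near 5 mM and drops below one by 10 mM as crystals coarsen, which calls for close spacing and microscopy. Here a is fixed, so there is no additive peak to step over.

The labeled standard, deposited at amount s, gives approximately J = k × g(a) × s. Dividing yields R = I/J = c/s. The expected response is therefore linear until saturation, and a geometric series covers it efficiently.

She should calibrate as usual. Convert each droplet to amount per area, fit R = b + mc, and use weighting if scatter grows with concentration. Check the blank, residuals and back-calculated standards. Within the range that passes, calculate unknowns as c = (R − b)/m.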